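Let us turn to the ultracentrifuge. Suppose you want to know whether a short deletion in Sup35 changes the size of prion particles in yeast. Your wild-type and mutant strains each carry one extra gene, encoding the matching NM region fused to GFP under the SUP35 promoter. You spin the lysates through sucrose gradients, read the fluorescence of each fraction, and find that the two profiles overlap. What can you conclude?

You can conclude only that no difference is detectable with NM-GFP present. That fragment joins the particles and can erase a mutation's effect on their size, even at single copy, with the native promoter and the matching mutation. So first spin lysates from strains lacking it, at matched Sup35 levels, and blot the fractions for Sup35. That pair tells you what the deletion does, which may indeed be nothing. If you need a label, tag matching full-length protein, and accept it only if side-by-side gradients preserve the direction and approximate size of any untagged difference.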